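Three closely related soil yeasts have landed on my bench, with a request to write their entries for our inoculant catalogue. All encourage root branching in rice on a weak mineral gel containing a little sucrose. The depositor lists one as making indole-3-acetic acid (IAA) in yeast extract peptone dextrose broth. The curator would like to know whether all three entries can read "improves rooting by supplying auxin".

That wording needs, at minimum, production under the conditions where rooting improved. A rich broth only shows capacity. In Trichoderma, IAA can drop below detection in dilute plant medium despite plentiful tryptophan, while roots still respond. I have no such evidence for these yeasts, so I must check. Relatives can differ, which means testing all three.

First, I'll start each in both the depositor's broth and the rice medium without gelling agent. At 48 hours I'll pellet the cells, note their growth and split them into fresh portions of the same medium containing zero or 10 mM tryptophan. These get another two days, alongside sterile controls.

Second, I'll acidify 30 mL of each cell-free liquid to pH 3 and shake it with 15 mL of ethyl acetate away from light. The dried extract goes into 50 µL of solvent. IAA-spiked medium gets identical handling to reveal losses.

Third, I'll spot 5 µL portions and indole standards on silica, develop with 40:20:5:1 hexane, ethyl acetate, isopropanol and acetic acid, spray with 1:3 van Urk and Salkowski reagents, and heat for seven minutes at 90°C. Probable IAA must share the standard's position and colour and intensify with tryptophan. Position alone admits co-migrating compounds, just as a pink Salkowski tube admits other indoles.

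Fourth, since spots don't prove activity, I'll treat Arabidopsis DR5::GUS auxin reporter seedlings with extracts for 24 hours and score stained leaves and roots against solvent and IAA treatments. Living cultures could suppress the reporter even as roots branch.

A yeast that passes only in broth gets the entry "produces auxin in rich medium; rooting mechanism unresolved". I can't exclude induction by roots, and traces would need mass spectrometry. Divided plates with a carbon dioxide control would test volatiles next. Any promise to growers needs a soil test, because a plate benefit can reverse there.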